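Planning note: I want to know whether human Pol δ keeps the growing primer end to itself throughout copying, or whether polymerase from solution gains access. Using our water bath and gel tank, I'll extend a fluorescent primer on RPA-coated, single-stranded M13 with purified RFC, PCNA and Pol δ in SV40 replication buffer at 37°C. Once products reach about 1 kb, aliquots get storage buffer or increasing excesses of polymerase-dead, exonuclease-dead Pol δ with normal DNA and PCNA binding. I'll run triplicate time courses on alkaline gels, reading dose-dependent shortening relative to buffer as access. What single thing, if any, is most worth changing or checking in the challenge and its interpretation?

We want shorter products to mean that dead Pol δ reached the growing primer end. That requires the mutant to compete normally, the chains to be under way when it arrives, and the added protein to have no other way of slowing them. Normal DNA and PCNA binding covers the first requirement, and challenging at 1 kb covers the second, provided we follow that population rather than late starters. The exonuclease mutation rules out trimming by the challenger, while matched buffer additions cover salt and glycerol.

That leaves the third requirement, so what else in the tube could the mutant act on? There is no helicase or fork whose behaviour it could alter. The template ahead is coated with RPA, which binds single-stranded DNA far more tightly than Pol δ does, and the polymerase's preferred site is a primer junction carrying PCNA. The mutant could bind free PCNA, but a resident that never left its loaded clamp and primer end would have no need of that pool. The straightforward way for it to slow an established strand is to occupy the end for a while.

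Do we need to know how it got there? It might push the resident off, take over while sharing the clamp, or bind after spontaneous release. The gel cannot separate these, but in each the original enzyme has failed to keep the end to itself, which is all we are asking. With about 6 kb left to copy, the time course has room to show the delay.

We would run the challenge as planned and read dose-dependent shortening relative to buffer as access under these conditions.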